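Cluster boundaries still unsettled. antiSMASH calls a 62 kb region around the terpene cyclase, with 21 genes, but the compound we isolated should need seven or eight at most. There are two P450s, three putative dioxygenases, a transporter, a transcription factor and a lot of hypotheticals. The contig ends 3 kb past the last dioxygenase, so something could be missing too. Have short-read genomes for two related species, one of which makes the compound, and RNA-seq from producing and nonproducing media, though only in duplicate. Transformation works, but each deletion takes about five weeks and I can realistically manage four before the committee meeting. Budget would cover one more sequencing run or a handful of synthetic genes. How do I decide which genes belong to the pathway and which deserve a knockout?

Use the comparative genomes and RNA-seq to shortlist genes, then spend knockouts only where they would reveal something you can't predict. antiSMASH boundaries are generous, so many of those 21 genes are probably bystanders.

Start by aligning the region across all three species with clinker. Genes retained together in both producers but missing or decayed in the nonproducer are your best candidates, while synteny across all three often marks the flanks. Confirm absences against raw reads, and remember that the nonproducer could have an intact but silent cluster. Then look for a block of genes induced alongside the cyclase. Duplicates are adequate for spotting large changes, and the reads will also let you correct gene models. Check the shortlist against the oxidations your compound needs, allowing for enzymes that act more than once.

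For the contig end, see whether the other producer's contig continues, use it to find your adjoining contig, and confirm the join by PCR. Search genome-wide for genes coexpressed with the cyclase too. If the gap persists or candidates lie elsewhere, spend the money on Nanopore sequencing. Otherwise, buy synthetic genes for heterologous expression, or amplify them cheaply from cDNA.

I'd delete the cyclase first, unless its link to the compound is already proven, because everything rests on it. Alongside it, delete the two best-supported oxygenases, since those mutants may accumulate informative intermediates. Keep the fourth slot for a conserved, coexpressed hypothetical or an ambiguous boundary enzyme. Skip the transporter, whose deletion often says little. The transcription factor earns a slot only if expression leaves the boundary unclear, since RT-qPCR of that mutant could show which genes it controls.

Run the first three in parallel if you can, keep two or three independent transformants of each, and profile both cells and medium by LC-MS beside wild type. For the committee, a table of conservation, induction and predicted function for each gene will make a defensible provisional boundary.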